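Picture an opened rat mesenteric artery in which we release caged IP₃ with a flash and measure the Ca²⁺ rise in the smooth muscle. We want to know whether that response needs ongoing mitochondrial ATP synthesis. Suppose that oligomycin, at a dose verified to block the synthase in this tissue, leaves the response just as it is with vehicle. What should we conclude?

You may remember that oligomycin suppresses high-K⁺ oscillations in these arteries at least partly through reactive oxygen species. Not every lab gets the same result, so when you see suppression, you check your preparation with the antioxidant MitoTEMPO before blaming ATP.

But look at our case. The synthase is blocked and the response is intact. We have no inhibition to assign to the wrong cause, and an antioxidant has nothing to rescue. Take the ordinary reading: under these conditions, the response does not need ongoing ATP production by the synthase.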